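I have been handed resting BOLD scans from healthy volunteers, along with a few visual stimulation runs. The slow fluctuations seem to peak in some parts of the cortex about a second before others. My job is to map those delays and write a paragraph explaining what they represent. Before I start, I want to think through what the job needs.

I could call this blood travel, but cortical arterial arrival differs by only about half a second, while local hemodynamic responses differ by seconds. One simultaneous trigger could look like a wave, so slower local responses are my likeliest explanation.

I'll filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find each voxel's best-correlating shift against the gray matter mean within ±6 seconds. I'll keep peaks above about 0.3, checking that cutoff against an autocorrelation-adjusted null.

The comparison matters most. Visual stimulation drives its region almost simultaneously, so I'll map lags against that region's mean. With enough resting data, I'll also map lags within individual networks against their own signals. Then I'll center the maps, correlate each with the global map over shared voxels, and test the Fisher-transformed values across volunteers.

Agreement would mean the pattern needs no traveling trigger. Since networks carry similar delays, I can't expect global signal regression to erase it. Findings vary between labs, so I need this check, and lag alone won't fully separate arrival from response.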